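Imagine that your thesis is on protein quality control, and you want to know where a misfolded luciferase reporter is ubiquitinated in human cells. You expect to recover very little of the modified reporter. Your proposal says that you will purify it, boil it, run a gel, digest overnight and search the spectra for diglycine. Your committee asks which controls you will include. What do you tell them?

Tell them that you will make two conjugates with known linkages. Charge UbcH5c with ubiquitin, and you have a cysteine thioester. Charge its C85S mutant, and you have a serine ester. Run each without ATP too.

Why bother? Your reporter could carry either linkage, and a lysine control tests neither. With abundant E2, both survive boiling and in-gel digestion well enough to identify. But serine conjugates do lose ubiquitin with heat, or overnight at pH 8 and 37 °C, and you have little to spare.

So amend the proposal. Denature the reporter in SDS at room temperature. Drop thiols, which cleave thioesters, and iodoacetamide, which can counterfeit diglycine. Blot heated and unheated portions of everything. Then look for +114.0429 Da on lysine, cysteine, serine and threonine, including charges three and four, and insist on fragments that locate it.

If your standards fail, fix your preparation. If only the reporter fails, don't dismiss a fragile linkage. Find out whether an acidic digest helps, starting with Arg-C Ultra and Lys-C for three hours at pH 5 and 37 °C.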